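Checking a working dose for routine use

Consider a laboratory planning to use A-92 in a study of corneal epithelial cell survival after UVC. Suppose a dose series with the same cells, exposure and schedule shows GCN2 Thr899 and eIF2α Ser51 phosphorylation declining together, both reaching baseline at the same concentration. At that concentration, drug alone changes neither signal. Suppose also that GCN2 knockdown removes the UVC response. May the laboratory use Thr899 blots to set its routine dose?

An autophosphorylation band is a useful guide to dosing when it follows the kinase's effect on its substrate. For GCN2, that relationship sometimes fails. In UVC-treated U2OS cells, A-92 prevents the Ser51 rise at a concentration that leaves Thr899 largely phosphorylated. Someone watching only Thr899 could then abandon a working inhibitor or add too much. Different laboratories obtain different results, which is why both sites should be compared in the cells at hand.

The series described here supplies that comparison. Both signals decline over the same range under the conditions intended for the survival study. The knockdown ties the response to GCN2, and the drug-only control shows that the chosen concentration does not itself raise phospho-eIF2α. Either band would lead to the same choice.

A change of cells, stress, timing or inhibitor would call for both readouts again. For the present study, the laboratory should normalize Thr899 to total GCN2 as usual and use the lowest concentration that returns it to baseline.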